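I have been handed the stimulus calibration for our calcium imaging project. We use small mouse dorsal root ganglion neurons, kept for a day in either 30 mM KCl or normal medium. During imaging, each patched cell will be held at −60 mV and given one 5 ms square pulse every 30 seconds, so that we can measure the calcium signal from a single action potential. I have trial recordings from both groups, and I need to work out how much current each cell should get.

The obvious thing is to raise a square pulse until the cell spikes, then add a margin. Is there any reason to distrust that after a day in KCl?

There would be if I were using that threshold to judge overall excitability. A sudden pulse can trigger a spike before sodium channels inactivate, so a neuron with less sodium current may look normal even though it fails during slow or sustained input. For that question, I would need ramps and long steps up to four times rheobase.

But our experiment delivers only isolated 5 ms pulses. Nothing in it asks the cell to fire during slow depolarization, and a spike at onset is exactly what we want. The square pulse is the right calibration.

I will hold each cell at −60 mV, increase the 5 ms pulse until it fires consistently, and set the amplitude comfortably above that level. Then I will confirm that every pulse gives exactly one spike at the imaging interval, using the same rule in both groups.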